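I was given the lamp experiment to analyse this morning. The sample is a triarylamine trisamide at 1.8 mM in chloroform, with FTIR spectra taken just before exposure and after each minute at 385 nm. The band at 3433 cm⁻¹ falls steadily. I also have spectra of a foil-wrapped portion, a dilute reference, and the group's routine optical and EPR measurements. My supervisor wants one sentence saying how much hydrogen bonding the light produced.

The standard treatment counts all missing free N–H as bonded, but photo-oxidation removes that absorbance too. Radical cations apparently form mixed-valence aggregates with neutral molecules, so a few percent could add tens of points to apparent bonding. Deducting their percentage would not repair that.

I will still calculate α = 1 − A/(cℓε), using the free band area A, total concentration c, path ℓ and integrated absorptivity ε of the fully dissociated neutral reference. My sentence will read, "Bonding was about X% before exposure and no more than Y% afterwards, with R% radicals." The increase is at most Y − X points and might be zero.

Next I will overlay normalised N–H loss with the 1566 cm⁻¹, 820 nm and EPR time courses. Agreement would implicate oxidation and help check assignments that rest on few compounds. Broad absorption near 3200 cm⁻¹ also belongs with oxidation.

Before claiming assembly, I need supporting scattering data and growth at 3290 and 1655 cm⁻¹ beyond the equally aged wrapped portion, which may assemble unaided.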